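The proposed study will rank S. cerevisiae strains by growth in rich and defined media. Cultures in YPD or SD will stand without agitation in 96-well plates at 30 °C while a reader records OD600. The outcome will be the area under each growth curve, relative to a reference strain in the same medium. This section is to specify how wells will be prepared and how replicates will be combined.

Every well will receive log-phase cells at a final OD600 of about 0.01 in 200 µL, conditions that work in both media. Dilutions will be calculated from standard spectrophotometer readings, so a preculture at 0.6 would be diluted sixtyfold.

This choice governs the precision of the ranking. Counting statistics suggest that a thousand founders would suffice, with an error near 3%. In unagitated YPD, however, such light inocula develop as separate microcolonies and produce discordant replicate curves, most likely because the cells lie unevenly. Denser inocula cover the floor uniformly and give highly concordant curves. Volume is fixed too, since smaller volumes increase clumping and variability at an identical starting density.

Each strain will occupy at least four wells per medium, read every 30 minutes with shaking disabled. We will inspect the well bottoms at 24 hours and plot the replicates together. We will then subtract medium blanks, integrate each curve over the same interval, average the technical replicates, and rank strains by their ratio to the reference.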